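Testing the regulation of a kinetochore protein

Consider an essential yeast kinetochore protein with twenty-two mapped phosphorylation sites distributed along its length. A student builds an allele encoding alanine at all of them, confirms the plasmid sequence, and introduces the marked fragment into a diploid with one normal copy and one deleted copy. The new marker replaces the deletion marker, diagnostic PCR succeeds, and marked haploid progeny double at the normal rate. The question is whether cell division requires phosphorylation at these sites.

The growth rate cannot be interpreted until the haploid's own gene has been read. Although the deleted locus has no coding sequence, its homolog does, and this can overwrite incoming substitutions while the marker integrates correctly. If the full mutant is lethal, collecting living spores selects for such escapes. Their frequency is uncertain and must be checked directly.

The student should therefore sequence the complete gene, amplified from haploids descended from several independent transformants. All twenty-two codons need inspection, particularly those distant from the marker or close to a fragment end. Overlapping peaks suggest an additional normal copy. Tetrads should yield four viable spores with 2:2 marker segregation, and death of marked spores calls for sequencing the parent's integrated allele.

Persistent reversion is handled by avoiding integration. The full allele, with its native promoter, is introduced on a centromeric plasmid. Deletion spores carrying it are recovered, sequenced, and compared with spores carrying the wild-type gene on that vector.

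Normal division then clears only the confirmed sites, under the conditions examined.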